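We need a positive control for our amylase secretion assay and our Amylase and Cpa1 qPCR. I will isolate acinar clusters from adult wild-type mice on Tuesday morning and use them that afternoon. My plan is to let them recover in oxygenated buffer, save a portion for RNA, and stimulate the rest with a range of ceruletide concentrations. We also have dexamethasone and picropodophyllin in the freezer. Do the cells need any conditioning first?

Go ahead as planned, without either drug. Four days of dexamethasone and picropodophyllin, followed by withdrawal so that enzyme expression can rise, is for cells that have become duct-like during organoid expansion. Yours will be only hours out of the pancreas and will still have their acinar identity, so there is nothing to restore. Dexamethasone can even lower Ptf1a in fresh acini.

Rest the clusters for about 30 minutes, take the RNA sample, and stimulate for 30 minutes alongside an unstimulated control. Report secretion as a percentage of total amylase.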